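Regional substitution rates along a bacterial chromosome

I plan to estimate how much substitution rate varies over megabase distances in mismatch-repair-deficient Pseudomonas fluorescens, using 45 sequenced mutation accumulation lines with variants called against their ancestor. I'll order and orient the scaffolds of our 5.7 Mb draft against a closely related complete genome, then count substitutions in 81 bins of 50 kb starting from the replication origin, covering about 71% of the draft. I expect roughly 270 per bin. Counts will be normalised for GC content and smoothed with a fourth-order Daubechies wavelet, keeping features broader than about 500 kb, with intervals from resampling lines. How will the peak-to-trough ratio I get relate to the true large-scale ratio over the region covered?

Your ratio should be close to the true large-scale ratio for the region covered, probably within several percent.

The choice of 50 kb bins is arbitrary, but it could only distort the pattern if the bins were similar in width to the features of interest. You have ten bins across the narrowest feature retained and twenty per megabase, so halving their width or shifting their boundaries would give nearly the same curve. Counts are also ample. With 270 per bin, Poisson noise is about 6%, falling to roughly 2% after smoothing. That is small beside regional differences of tens of percent, and resampling lines will show the remaining uncertainty.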